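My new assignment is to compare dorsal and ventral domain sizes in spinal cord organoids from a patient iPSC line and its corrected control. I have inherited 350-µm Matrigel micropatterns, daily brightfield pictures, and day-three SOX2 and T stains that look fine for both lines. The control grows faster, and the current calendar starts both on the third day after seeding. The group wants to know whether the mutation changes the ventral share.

The calendar worries me most. The faster line may fill its islands before induction, and full islands mostly make domes instead of central protrusions. I could then mistake a difference in starting shape for an effect of the mutation. The inherited stains cannot reassure me, because a dome usually has SOX2 inside and T outside too. I need to induce both lines at similar coverage, before they fill.

1. I will seed aggregates, using fewer cells for the faster line. Single cells would need separate calibration.
2. I will feed the next morning and photograph that afternoon, calculating coverage as the area under cells divided by the island area.
3. I will induce each line when most islands are at least about half covered and still have bare patches. If I miss that window, I will reseed with fewer cells.
4. I will give 10 µM SB431542 and 3 µM CHIR99021 for three days, with fresh medium daily. Center and edge should segregate on day two, and upward growth should follow on day three.
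5. I will score markers and shape separately. In confocal side views, a protrusion rises locally from a flat base, while a dome arches across the whole colony.
6. I will gently detach protruding colonies without enzymes and grow them singly in low-attachment wells with 20 ng/mL bFGF for six days. Then I can measure the domains.

I will keep the diameter fixed, since 500–700 µm islands give doughnuts whose organoids have a larger ventral share.

The density evidence is mostly qualitative and mainly from one line. Before the main experiment, I will therefore try roughly 50%, 70%, 90% and full coverage in both lines, choosing by day-three protrusion frequency and height. I will also record domes, without assuming that they cannot form organoids.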